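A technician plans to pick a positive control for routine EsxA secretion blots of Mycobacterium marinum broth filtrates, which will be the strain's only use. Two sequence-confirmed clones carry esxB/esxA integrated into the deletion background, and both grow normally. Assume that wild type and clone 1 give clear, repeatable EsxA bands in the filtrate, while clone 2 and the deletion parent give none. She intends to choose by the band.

A broth blot shows whether EsxA is detectable in that culture, and a complement with no band can still restore growth in Dictyostelium.

**1. When does that make choosing by band a mistake?**

It is a mistake when the strain is wanted as a control for growth in amoebae. A genetically correct clone should then be tested in an infection, next to wild type and the deletion parent, before it is rejected.

**2. Does the concern apply to this technician?**

It does not. Her strain's only job is to give an EsxA signal in broth filtrates, so the band is the very property she needs. Clone 2 would leave the control lane empty even if it grew perfectly in a host. The reason for its missing signal makes no difference to her choice.

**3. How should she proceed?**

She needs no infection. She should prepare filtrates as usual, keep the deletion parent as the negative control, and adopt clone 1 as the positive control.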